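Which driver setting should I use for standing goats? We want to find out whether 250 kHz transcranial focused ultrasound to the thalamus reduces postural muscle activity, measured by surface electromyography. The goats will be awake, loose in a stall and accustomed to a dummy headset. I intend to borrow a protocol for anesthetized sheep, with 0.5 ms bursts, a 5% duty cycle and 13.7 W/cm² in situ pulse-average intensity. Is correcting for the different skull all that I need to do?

Muscle recordings from an awake animal include whatever it does in response to the procedure, and most awake ewes respond to your proposed setting with head shaking or sudden movement. Getting them used to dummy headgear does not prevent this. A goat doing the same could easily bury the effect you want, which in walking sheep is an amplitude drop of only about 5%.

The evidence comes from sheep, so use their procedure as your starting point and verify it in goats. Give each goat roughly ten seconds of your pulsing while watching it. If it reacts, turn the intensity down and repeat until it remains calm. Ewes mostly end up around 5 W/cm² in situ, with suppression still measurable, although the occasional one needs far less. Goats may settle elsewhere.

You do need the skull correction too. Multiplying free-water intensity by 0.256 applies to sheep at 250 kHz, so obtain a goat value. Then run every goat at the level it accepts, with on-target, off-target and no-ultrasound sessions in random order.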